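An immunologist would expect an antibody against a lipid to leave a protein blot blank. Yet antibodies to the sugar-bearing lipid 9-O-acetyl-GD3 reveal many bands in certain leukaemia extracts, probably because proteins carry similar sugars that come through electrophoresis and transfer.

My other reading concerns biotin-tagged tissue, often thrown away once a colour stain has confirmed the tagging. With at least one stain it still gives nearly normal protein profiles, probably because hot detergent uncovers the firmly attached biotin. Both times, a small detectable feature is written off too soon.

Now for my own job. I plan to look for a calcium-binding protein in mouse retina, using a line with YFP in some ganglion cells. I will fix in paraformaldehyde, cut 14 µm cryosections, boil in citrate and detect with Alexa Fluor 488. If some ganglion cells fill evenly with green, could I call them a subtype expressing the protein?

I too would be writing off a feature just because it had been processed, when enough may remain to detect. Retrieval matches the blotting or staining, and YFP matches the sugar or biotin, though I can claim no common mechanism. Leftover YFP would invent my subtype. Even filling proves nothing, since a cytosolic reporter and a cytoplasmic target look alike.

In fixed zebrafish retina, YFP can withstand citrate boiling that quenches GFP, and can supply a cell's entire green signal. Other labs' findings vary, so for mouse this is only a suspicion. I will photograph unstained sections before and after retrieval at the staining exposure, with a treated non-transgenic littermate for background. Without complete quenching, green leaves expression undetermined. I will then move the target to far-red, and require that signal to vanish in same-line sections given no primary.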